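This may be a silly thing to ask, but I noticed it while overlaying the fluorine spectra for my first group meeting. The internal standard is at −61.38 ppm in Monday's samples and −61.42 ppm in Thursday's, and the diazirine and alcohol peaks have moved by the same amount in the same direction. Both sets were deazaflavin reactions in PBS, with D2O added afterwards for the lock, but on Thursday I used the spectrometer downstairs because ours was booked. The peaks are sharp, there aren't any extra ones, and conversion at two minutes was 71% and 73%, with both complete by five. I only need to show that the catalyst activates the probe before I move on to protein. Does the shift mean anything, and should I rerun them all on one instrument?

The shift means nothing chemically, and you don't need to rerun them. When the standard and every other peak move together by 0.04 ppm, that's a referencing offset, which is entirely normal between spectrometers.

Set the internal standard to the same value in every spectrum, using your group's usual figure or Monday's −61.38 ppm, and the overlay will line up. Your integrals won't change.

Conversions of 71% and 73% on different days and instruments are good agreement, so show both at group meeting. If you haven't already run a sample with light but no catalyst, that's the control that pins the activation on the deazaflavin. With that in hand, go on to protein.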